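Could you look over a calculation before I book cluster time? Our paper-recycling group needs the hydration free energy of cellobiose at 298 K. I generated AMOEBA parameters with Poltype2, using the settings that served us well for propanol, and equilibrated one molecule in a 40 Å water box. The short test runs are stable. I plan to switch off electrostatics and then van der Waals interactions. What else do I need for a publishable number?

A sugar's hydration free energy depends on hydrogen bonding at every hydroxyl, so a small error per group adds up. Your propanol settings probably scale hydroxyl oxygen quadrupoles to 0.6 or 0.7. Those quadrupoles help describe the lone pairs, and at 0.7 you should expect to lose roughly 1 kcal/mol of favorable hydration per hydroxyl. Cellobiose has eight.

First, compare your final parameters with the unscaled gas-phase multipoles. If they were reduced, divide every component of each affected quadrupole by the factor applied. Keep the oxygens at 100% and add no hydrogen scaling. This advice assumes grid-based distributed multipole analysis, so recheck it if you used another scheme.

Next, add a vacuum leg. With each term defined as a switching-off free energy, calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water). Take the uncertainty from three replicates, because bootstrapping understates it.

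Expect a value within a few kcal/mol of −40, remembering that sugar references are uncertain. Don't assume the benefit holds above about 0.5 mol/kg, and keep the scaling for propanol.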